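A plankton ecologist would naturally assume that primers specific to one diatom genus report only that genus. In Arctic samples, those for Pseudo-nitzschia also copy DNA from another common diatom. Its product looks the right size, so it adds a false species and reduces every real one's share.

An immunologist may equally trust that mice described as lacking innate lymphoid cells contribute none after a transplant. But immature host cells in the lung fit common gates and inflate the donor count. Both workers rely on an identification rule in material containing something that the rule was never built to distinguish. Keep them in mind when booking our cytometers.

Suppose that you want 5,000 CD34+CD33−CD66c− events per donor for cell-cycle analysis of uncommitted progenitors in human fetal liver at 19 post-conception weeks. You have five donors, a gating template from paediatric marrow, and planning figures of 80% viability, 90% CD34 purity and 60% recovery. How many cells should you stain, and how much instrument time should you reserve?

Both estimates depend on a template transferred between tissues, and its positive gates may capture more kinds of cell after the move. Uncommitted fetal cells bearing these antigens would be your extra diatom or host lymphocytes, counted under someone else's name. Because you want the negatives, each one is also a lost event. A booking based on marrow frequencies risks yielding a small, unrepresentative sample.

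Book a pilot first. Second-trimester liver CD34+ cells express both CD66c and CD33 broadly, so the double-negative gate may be your smallest. Keep the antibodies in separate channels, set fetal fluorescence-minus-one thresholds, and check both against CD38, CD45RA, CD90 and CD49f. Abandon either exclusion if it removes appreciable numbers of phenotypic stem cells. Measure your final gate's frequency directly, then calculate starting cells as 5,000 ÷ (frequency × 0.8 × 0.9 × 0.6). A frequency of 5%, purely for illustration, means staining about 230,000 cells per donor and reserving time to acquire all five tubes completely.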